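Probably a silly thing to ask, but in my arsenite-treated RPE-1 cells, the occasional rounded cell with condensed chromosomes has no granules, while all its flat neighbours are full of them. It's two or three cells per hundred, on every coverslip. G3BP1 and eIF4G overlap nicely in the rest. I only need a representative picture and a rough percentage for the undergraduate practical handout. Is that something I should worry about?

No, that's normal. Those cells are in mitosis, and mitotic cells generally don't form stress granules in response to arsenite. Two or three per hundred is about right for growing RPE-1 cells.

For the handout, choose a field of flat cells with clear G3BP1 and eIF4G overlap, and show an untreated field with the same settings if you have one. Count 100 to 200 cells across several fields, leave out the mitotic ones, and report the percentage of interphase cells with granules. The students will probably spot the rounded cells too, so you could label one and make it a discussion question.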